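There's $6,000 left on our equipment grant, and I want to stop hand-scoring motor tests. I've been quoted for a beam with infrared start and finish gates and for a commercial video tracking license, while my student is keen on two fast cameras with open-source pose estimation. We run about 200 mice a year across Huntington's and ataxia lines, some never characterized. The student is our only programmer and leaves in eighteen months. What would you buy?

I'd buy the two cameras, provided your student's job includes handing over a system that a nonprogrammer can run. With uncharacterized lines, you don't yet know what you'll need to measure, and video can be rescored. Gates only give crossing time, which can look normal or better in a mouse that rushes and slips, as BACHD and young N171-82Q mice may do. That varies between labs, so check times against slips in each line. Standard commercial tracking handles open field well but generally won't count foot slips.

I'd budget roughly as follows.

- Spend $2,000 on two synchronized monochrome global shutter cameras with lenses, running at 100 to 200 frames per second.
- Allow $1,800 for a computer with an NVIDIA GPU with at least 12 GB of memory.
- Put $800 into lighting, rigid mounts and a mirror. Exposures of 1 to 2 ms keep paws sharp, and fixed geometry keeps the model working.
- Use $800 for storage and backup, leaving $600 for spares.

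Use DeepLabCut or SLEAP with as little custom code as possible, starting with beam slips and crossing time. Label a few hundred frames covering your coat colors and worst-affected mice, then validate against about 50 blindly hand-scored runs from different animals. It should agree with a scorer about as well as two scorers agree with each other. Expect to keep checking flagged clips and each new line.

Ask for a validated beam analysis by month six, and have someone else running and retraining it from written instructions by month twelve, with software versions frozen. That leaves six months to fix problems while the student is still there.

The commercial license is the better buy if most of your scoring hours go on open field and mazes, or your student can't spare about three months. Have the vendor demonstrate it on your own videos, and check renewal fees. Gates only make sense for a line where crossing time is already a validated endpoint.

Before ordering, have the student try a two-week pilot using slow-motion phone video. It's a free test of both the method and their enthusiasm.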